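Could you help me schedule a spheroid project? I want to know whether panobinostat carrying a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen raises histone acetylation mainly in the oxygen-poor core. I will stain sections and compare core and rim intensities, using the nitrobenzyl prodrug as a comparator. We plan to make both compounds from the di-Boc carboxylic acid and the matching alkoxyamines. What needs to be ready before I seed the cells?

A core-selective signal arises when oxygen-starved cells reduce the mask and release active inhibitor, so your images depend on having the correct O-linked compound. Coupling will supply the nitrobenzyl comparator. It may not supply your main compound, because the nitroimidazole alkoxyamine has proved unstable in practice.

1. Make di-Boc panobinostat. Activate your acid with 1.5 equivalents of carbonyldiimidazole in dry THF (room temperature, 4 hours), add 2.0 equivalents of hydroxylamine hydrochloride, and isolate after 19 hours. Allow for losing up to half.
2. Deprotonate 0.57 mmol in 1.5 mL of dry DMF with 1.5 equivalents of sodium hydride (−5 °C, 10–20 minutes). This mixture risks thermal runaway, so never heat it or enlarge the batch.
3. Add 1.1 equivalents of the chloromethyl nitroimidazole, a hazardous alkylator, and leave stirring at room temperature for 18 hours. This step delivers about 70–85%, though it has not been tested against coupling.
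4. Verify attachment through oxygen by carbon NMR, then deprotect.

Start the alkylation route now, and seed once both purified prodrugs are in hand.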